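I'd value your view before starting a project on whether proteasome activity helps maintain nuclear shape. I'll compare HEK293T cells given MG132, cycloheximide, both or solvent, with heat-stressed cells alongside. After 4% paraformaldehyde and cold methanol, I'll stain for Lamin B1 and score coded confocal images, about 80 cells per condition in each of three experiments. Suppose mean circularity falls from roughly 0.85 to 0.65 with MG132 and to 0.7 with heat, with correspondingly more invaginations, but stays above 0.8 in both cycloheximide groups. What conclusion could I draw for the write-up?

I'll start with newly made protein, which either folds, gets degraded or accumulates. MG132 blocks its degradation, heat increases misfolding, and cycloheximide cuts the supply. All three results fit that route.

Could MG132 be acting elsewhere? It also inhibits calpains and cathepsins, but an effect peculiar to the compound would have to both require translation and coincidentally resemble heat stress. Protein overload explains the pattern more simply, so I think that is unlikely.

Next I follow the cells to the final number. Damaged HEK293T cells may wash away, but that would probably understate the deformation. Those remaining are crosslinked before methanol, just like the controls. Could apoptotic nuclei lower the mean? At a rough circularity of 0.4, they would need to be nearly half of those scored, which would be obvious in the images.

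I'd write that MG132 and heat deform nuclei, and that the MG132 effect requires ongoing protein synthesis, supporting a role for proteasome activity in maintaining nuclear shape, probably by limiting the accumulation of newly made proteins. I wouldn't claim which proteins are responsible or that they must be misfolded, since cycloheximide also depletes short-lived regulators and spares ubiquitin. Bortezomib would be a useful confirmation, and I'd expect it to agree.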